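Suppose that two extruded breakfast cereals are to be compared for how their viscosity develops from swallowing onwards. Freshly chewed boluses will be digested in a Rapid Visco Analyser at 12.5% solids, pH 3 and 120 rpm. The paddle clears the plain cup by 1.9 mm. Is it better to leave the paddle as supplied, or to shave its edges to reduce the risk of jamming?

Consider the starting material, a cohesive body surrounded by runny liquid. Stirring can move such a body without mixing it, probably because it must be driven against something fixed before it will come apart.

In a plain cup, the paddle tows the bolus around, and shaving the edges probably encourages this. Breakdown comes late, and the cereals are compared on unrepresentative readings, with an error of unknown direction.

Leave the paddle as supplied and alter the cup. Attach three plastic baffles, each 1 × 1 × 50 mm, vertically at 120° intervals, so that about 1 mm of clearance remains. Confirm that the paddle spins freely and carries no lump. Read comparative viscosity from the baseline. The brief spikes above it probably mark fragments larger than about 2 mm catching, so note when they disappear to judge which cereal disintegrates sooner.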